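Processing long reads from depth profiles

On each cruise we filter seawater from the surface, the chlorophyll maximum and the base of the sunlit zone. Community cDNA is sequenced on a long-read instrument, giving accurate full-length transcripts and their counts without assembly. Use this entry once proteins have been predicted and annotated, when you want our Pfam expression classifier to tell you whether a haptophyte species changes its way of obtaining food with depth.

Always assign transcripts to species twice, using separate databases. Even a full-length transcript drops out of a bin if it lacks a close reference, and its gene then appears silent. A depth pattern can thus depend on the database while looking stable under read subsampling.

1. Prepare two references, for example PhyloDB and EukProt. Check haptophyte coverage and add missing regional taxa. List transcriptomes present in both, as shared gaps can produce false reassurance.
2. Run the same protein search against each, so that differences trace to the reference. Begin with best hits exceeding 90% identity, a cutoff that has not been validated.
3. Tabulate Pfam expression by species, sample and database. Retain the selected model features, enter zeros for missing ones and use the scaler fitted in training. Refitting it would change what the values mean.
4. Enforce the model's completeness requirement, for instance over 800 expressed Pfams, before classifying. Low read counts can otherwise pass for biology.
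5. Where a depth has replicates, take the majority call for each database separately to preserve the comparison.
6. Draw the two depth profiles together, distinguishing conflicting calls from sparse data. This is the decisive check. Label any change confined to one database unresolved, and inspect which transcripts and model features differ.
7. For every bin, total transcripts per million by KEGG pathway. Set photosynthesis and carbon fixation against digestion, fatty acid degradation and autophagy at each depth. Catabolism is only a hint of feeding, because algae also recycle their own material.
8. Review matching calls against these totals and the species' biology, because agreement can still be wrong. A supposed heterotroph expressing photosynthesis genes may be a mixotroph.
9. Record a predicted depth shift only when both references and the pathways support it. Confirmation needs a feeding assay.

Evidence for database effects is narrow, and does not establish that merging references helps. Keep the runs separate and compare them for each cruise.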